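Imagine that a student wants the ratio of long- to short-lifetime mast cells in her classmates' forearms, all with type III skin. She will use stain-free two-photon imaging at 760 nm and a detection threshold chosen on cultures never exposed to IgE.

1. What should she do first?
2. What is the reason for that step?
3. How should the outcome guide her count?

1. She should check in skin, at matched depth and power, whether long-lifetime cells' photon counts fall to her threshold or background.
2. Those cells are the brighter group in her cultures, but among presumed mast cells in skin they are roughly 2.5 times dimmer and could go uncounted.
3. With plenty of headroom, she keeps her settings. Otherwise, she tries a lower threshold or longer exposure verified as safe, neither guaranteed to help. She counts additions only after checking morphology and lifetime, and reports a changed ratio as setting-dependent.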